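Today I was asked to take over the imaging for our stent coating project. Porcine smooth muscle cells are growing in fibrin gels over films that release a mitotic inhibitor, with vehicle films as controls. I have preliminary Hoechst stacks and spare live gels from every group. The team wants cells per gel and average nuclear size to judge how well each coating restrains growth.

A quick nuclear count could make a coating look effective simply because its cells no longer show nuclei. I would also be measuring size in the least damaged cells, while fragments could masquerade as extra ones. High-dose FDI-6 can leave roughly half of cells without visible nuclei, and a dead-cell dye may not mark them. I have no such evidence for our inhibitor, so I will run a pilot.

I will stain the spare gels for 30 minutes in 2 µM calcein-AM and 4 µM ethidium homodimer-1, with 5 µg/mL Hoechst 33342 present for the final 8 minutes. I also need transmitted light.

My crucial decision is to let calcein define the cells, with no nuclear seeds or roundness filter. I will add ethidium-positive dead cells and flag bodies that appear only in transmitted light. Every body gets one row, while clumps I cannot split are reported separately as colonies, by number and size.

Only then will I segment DNA and match pieces to bodies, recording fragment count, total nuclear size, and intact, fragmented or undetectable status. A body without signal keeps its row, with size and shape left missing. Thresholds will come from background and vehicle cells at equal depth. I must look at treated cells before setting debris cutoffs, or I could erase shrunken nuclei.

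For each gel, the team gets total cells, the fragmented fraction, and f, which is cells lacking detectable nuclei divided by all cells. Nuclear size goes beside f because it covers only 1 − f of the population.

I will check blinded manual body counts in every group, confirm that vehicle f is near zero, search full stacks for overlooked nuclei, and image unstained treated gels for drug fluorescence. Quenching, poor uptake or efflux could hide DNA, so I will also fix gels and stain lamin. Calcein cannot tell me whether cells still divide. If nearly every body has one nucleus under all coatings, ordinary nuclear counting will do.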